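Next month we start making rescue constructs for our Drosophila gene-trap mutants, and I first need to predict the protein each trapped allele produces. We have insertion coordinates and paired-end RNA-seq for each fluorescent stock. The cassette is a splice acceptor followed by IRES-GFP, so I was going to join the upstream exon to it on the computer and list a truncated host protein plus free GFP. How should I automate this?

Establish the actual junctions before translating anything. Glowing flies may use a cryptic acceptor just ahead of GFP, losing the IRES, so your supposedly free GFP could be a host fusion. Evidence for this is slim, so check each stock.

Collect reads from either strand containing GFP's opening bases, using a string absent from the fly genome and requiring GFP mates. Extend upstream to where cassette identity ends, and map the rest. Rebuild each transcript with only the cassette bases it retains. Wherever the IRES is missing, check host start codons and reading frame before predicting products.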